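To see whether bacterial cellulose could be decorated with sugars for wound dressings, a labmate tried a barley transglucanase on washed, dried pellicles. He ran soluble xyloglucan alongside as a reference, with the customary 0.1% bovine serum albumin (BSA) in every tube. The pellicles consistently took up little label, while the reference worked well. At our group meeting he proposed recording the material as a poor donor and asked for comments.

His reference shows that the enzyme is active, but cannot show whether it moves freely within a pellicle. Cellulose fibrils probably immobilise enzyme when there is little other protein to cover them. Raising BSA to about 3% can therefore boost the solid's signal considerably and leave the reference almost unchanged. That dose is not established for pellicles, so he needs two checks.

The first is a BSA series on both materials, covering 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), with a fixed 20 µl of mix for every 20 mg of cellulose. A response shared by both would suggest stabilisation, whereas a pellicle-only response would suggest a surface effect.

The second measures retained enzyme across that series. He should leave acceptor-free mix on pellicles overnight under humid conditions, soak them in buffer for six hours, and test the liquid on xyloglucan. Dividing by a parallel control without cellulose gives recovery, which should improve if BSA prevents binding.

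He can then judge the material at the smallest dose giving near-peak pellicle activity, recording that dose with his verdict.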